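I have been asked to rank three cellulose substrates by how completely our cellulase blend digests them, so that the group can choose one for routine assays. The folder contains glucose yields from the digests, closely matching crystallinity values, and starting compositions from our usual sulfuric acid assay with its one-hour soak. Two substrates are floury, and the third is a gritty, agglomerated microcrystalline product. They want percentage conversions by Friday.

Conversion is glucan digested divided by glucan supplied, so my ranking depends on those starting compositions. I doubt the gritty one. Some coarse grades are incompletely hydrolysed after an hour's swell, probably because acid penetrates slowly, and matching crystallinity does not clear them. Understated glucan would make that substrate look too digestible. If the sugars were scaled to 100%, I would see only a somewhat generous hemicellulose share.

I will therefore remeasure before ranking anything.

First I will ball-mill the gritty powder and dry it. For each condition I will accurately weigh triplicates of about 5 mg and work in 50 µL of 72% (w/w) sulfuric acid until everything is wet.

The essential set gets four hours at room temperature, with an occasional stir. Another gets one hour, and a cellulose known to hydrolyse easily goes through both. I need that check because four hours rests on slender evidence, and the separate contributions of milling and time are unknown. I will avoid the 30 °C bath, where such a long swell might damage sugars.

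Next I will carefully add 1.45 mL of water, autoclave for an hour at 121 °C beside sugar recovery standards, spin the tubes, look for pellets and analyse the supernatants.

For each polymer, my calculation is:

Percentage = 100 × concentration × hydrolysate volume × dilution factor × anhydro factor ÷ (dry mass × fractional standard recovery).

The anhydro factor is 0.90 for glucose and mannose and 0.88 for xylose.

If the hour was too short, I should see clearly more glucose with level xylose and mannose. A drop in xylose would mean degradation. I want totals near 100%, but several percent may remain missing. I will check lignin and extractives before blaming undissolved cellulose, then calculate conversions from the verified glucan and state the remaining gap beside the ranking.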